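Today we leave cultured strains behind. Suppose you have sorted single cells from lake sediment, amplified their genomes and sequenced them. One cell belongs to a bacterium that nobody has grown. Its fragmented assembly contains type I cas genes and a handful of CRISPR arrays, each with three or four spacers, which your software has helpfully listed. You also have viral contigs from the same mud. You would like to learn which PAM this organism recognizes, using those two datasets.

Compare the spacers with one another before you search, and give any shared terminal block back to the repeat.

Here is why. Outer repeats are often degenerate, and with few intact copies the software may call the repeat too short. The remainder lands in every spacer. Those bases match a virus only by chance, so k of them cost about 0.75k mismatches. Eight cost about six, and a strict filter throws away a real target. If they sit at the 5′ end, your flank also moves k bases upstream. The PAM is now inside what you call the protospacer, and a wider flank will never show it.

So fetch the arrays with their surrounding DNA and sort them by repeat family. Orient them by a characterized related repeat, or by transcripts if you have any, since predicted directions can be backwards. Stack the distinct spacers by their 5′ ends, then by their 3′ ends, and calculate how frequent the commonest base is in each column. Look for several nearly invariant columns at an end, and set k where that agreement collapses. One conserved base could be chance or acquisition bias, so leave it.

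Move the block into the neighboring repeat, and lengthen the outermost repeat equally, even if it differs there. Internal repeats should agree with each other and with known relatives. If the ends already vary and the repeats are complete, change nothing. Then align any gaps between neighboring arrays, where degenerate repeats may conceal more spacers.

Now search your viral contigs and plasmid sequences, excluding arrays. Extend hits to full spacer length, filter mismatches, take ten bases on either side from the spacer-matching strand, remove duplicates and plot both flanks. You want several independent spacers supporting a motif right against the 5′ end. Mismatches piled at one end suggest a bad boundary, and a motif on the other side suggests reversed orientation.

The evidence on how often this happens is thin, so inspect your own spacers. Your PAM remains a prediction until someone tests interference.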